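It would be easy to write "betanin" on finding its mass and colour in leaves expressing beet pigment genes. Without a supplied sugar-attaching enzyme, though, the violet pigment is mostly gomphrenin I, an isomer probably finished by a host enzyme. Retention against both standards reveals it. I take from this that expectation fills in whatever a measurement leaves undecided.

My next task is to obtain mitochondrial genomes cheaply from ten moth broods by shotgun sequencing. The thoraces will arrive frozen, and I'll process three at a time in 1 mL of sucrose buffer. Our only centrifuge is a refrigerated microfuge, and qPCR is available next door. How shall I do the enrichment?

Writing "mitochondria" on the first pellet after a 1,000 × g clearing spin would be my "betanin", with sedimentation as the undiscriminating evidence. Lots of thorax nuclear DNA gets through that clearing, probably as small or broken nuclei. A 6,000 × g pellet is consequently no improvement on whole tissue, and I'd save no sequencing.

I need to remove the impostor as well as identify it. After clearing, I'll pellet nuclear material at about 6,000 × g, then harvest mitochondria from the liquid at 13,000 × g, each for 10 minutes at 4 °C. Too gentle a middle spin separates poorly, while too hard a one brings down both components. I'll therefore pilot 2,000 to 8,000 × g, and choose by final DNA yield and the qPCR ratio of mitochondrial to nuclear genes.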